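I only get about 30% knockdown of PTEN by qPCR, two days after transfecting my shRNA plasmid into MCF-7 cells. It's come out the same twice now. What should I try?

My best bet is that too few cells are getting the plasmid. MCF-7 cells often transfect modestly, and even perfect silencing in a third of them would give your result.

Check with the vector's fluorescent marker, or spike in a GFP plasmid at a tenth of the DNA. Ideally, sort the positive cells at 48 hours and repeat the qPCR against a sorted non-targeting control.

- If only 30 to 40% are positive, or sorting improves knockdown, delivery is the limit. Keep sorting, or use the vector's selection marker (typically 1 to 2 µg/mL for puromycin, confirmed by a kill curve). Transfecting well-dispersed cells at 70% confluence and titrating the lipid also helps.

- If positive cells still show poor knockdown, the hairpin is probably weak. Try three or four others, preferably validated ones.

- If knockdown improves at 72 to 96 hours, you were harvesting early. Add a western blot then, since protein lags behind mRNA.

Also check that your primers don't amplify the pseudogene PTENP1, which can mask knockdown. It lacks introns, so even junction-spanning primers can pick it up from genomic DNA. Use DNase and a no-RT control.

If delivery stays poor, reverse transfect 10 to 20 nM siRNA for short experiments, or use lentiviral shRNA for longer ones.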